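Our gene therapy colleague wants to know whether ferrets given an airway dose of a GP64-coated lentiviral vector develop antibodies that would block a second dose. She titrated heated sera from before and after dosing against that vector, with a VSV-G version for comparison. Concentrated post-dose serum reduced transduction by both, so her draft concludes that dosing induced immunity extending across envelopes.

That conclusion is premature, because ferret serum can block VSV-G nonspecifically, even after heat and receptor-destroying enzyme. She should repeat the full titration of both bleeds with a vector bearing RdPro, a modified RD114 envelope. Reports that ferret sera spare it are sparse, so she must confirm that its background-subtracted signal stays near the no-serum value throughout. If it does, and only post-dose serum blocks GP64, the GP64 titer stands. Similar VSV-G inhibition in the pre-dose bleeds would show that this activity was there before dosing.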